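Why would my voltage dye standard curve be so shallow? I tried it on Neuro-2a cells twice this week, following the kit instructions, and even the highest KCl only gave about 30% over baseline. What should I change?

Most likely it's the cells. Undifferentiated Neuro-2a tend to rest fairly depolarised, with little potassium conductance, so KCl doesn't move them far. With a fast dye such as FluoVolt or an ANEPPS, 30% would already be good. For a slow, FLIPR-type dye, I'd work through these:

1. Test the cells against the dye. Load in buffer with sodium replaced by NMDG, add about 2 to 5 µM gramicidin, then compare wells with sodium plus potassium ranging from 5 to 145 mM. A large response clears the dye and reader, and gives you a better standard curve.
2. Check the final potassium. Adding one volume to four dilutes it fivefold. Aim for 5, 10, 20, 40, 80 and about 130 mM, exchanging the buffer and replacing NaCl with KCl. Keep dye concentration constant, and plot ln(F/F0) against ln(K), fitting above 10 mM with an intercept. With FLIPR blue, expect a slope around 0.6 to 0.7 if potassium dominates the potential, though plate readers may differ.
3. Subtract background from wells containing dye but no cells, since it can hide a good response. Use a nearly confluent layer and bottom reading, and check that the detector isn't saturated.
4. Look for cell loss after addition. Neuro-2a lift easily, so use poly-D-lysine and dispense slowly. Load for 30 to 60 minutes and read until the signal levels off.

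If only KCl stays weak, calibrate with gramicidin. Assigning Nernst voltages to steps the cells barely follow could overestimate your responses twofold or more, so such a curve needs an electrode check before use. For testing depolarising drugs, you may need a line with a more negative resting potential.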